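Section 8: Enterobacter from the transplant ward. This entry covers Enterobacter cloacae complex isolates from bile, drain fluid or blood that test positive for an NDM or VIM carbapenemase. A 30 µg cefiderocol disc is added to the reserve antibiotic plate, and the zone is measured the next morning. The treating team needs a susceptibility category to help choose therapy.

1. Hold every resistant or uncertain zone as pending. In metallo-β-lactamase-producing Enterobacterales, even zones below the area of technical uncertainty can be falsely resistant, costing the patient a treatment option.
2. Determine the minimum inhibitory concentration by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, because iron affects the drug's uptake.
3. Let that value decide the report: ≤2 mg/L is susceptible and anything higher is resistant, subject to current breakpoints.
4. Log both results side by side. Evidence for Enterobacter is thin, so these pairs show how far our discs can be trusted.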